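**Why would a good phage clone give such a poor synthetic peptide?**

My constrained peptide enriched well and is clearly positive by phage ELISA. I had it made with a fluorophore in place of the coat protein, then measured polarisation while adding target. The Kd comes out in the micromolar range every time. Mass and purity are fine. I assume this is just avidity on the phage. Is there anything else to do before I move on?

**Accepted answer**

Yes, measure it without the fluorophore. Avidity is plausible, but a tight binder spoiled by its label would give exactly the same observations. Replacing the coat protein with a dye introduces different chemistry beside the binding loops, and that can cost around two orders of magnitude in affinity. Repeating your titration cannot distinguish these explanations.

Get the plain peptide and, ideally, one labelled at the other terminus. Run the plain one by surface plasmon resonance, or use it to displace your existing conjugate.

For displacement, use enough target to bind 50–80% of the conjugate. With a trace amount of a weak probe, that means about one to four times its Kd. Fit the complete competition equilibrium with the probe's measured Kd. If the midpoint lands near the target concentration, the affinity may be too tight to resolve, so switch to surface plasmon resonance.

Move on if the plain peptide is also weak. Otherwise, keep it and look for a tracer that matches it within a few-fold. There are too few data to give you odds on either outcome.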